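A channel physiologist who links two engineered cysteines with peroxide would assume that the lost current measures the link's effect. Some of it, though, can be lost through an unpaired cysteine, possibly by permanent oxidation, making the link seem more influential than it is.

A microbiologist likewise expects aminooxyacetate, which blocks a sulfide-producing enzyme, to reduce the hydrogen sulfide coming off a culture. Output can climb instead, probably because the drug also stops related enzymes that use sulfide up. Both reagents reach beyond their stated jobs.

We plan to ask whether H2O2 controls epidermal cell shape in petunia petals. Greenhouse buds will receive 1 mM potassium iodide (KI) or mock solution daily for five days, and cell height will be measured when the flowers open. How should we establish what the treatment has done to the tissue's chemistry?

When a target belongs to a network, treatment effects can include those of its partners. Here superoxide is the counterpart of the unpaired cysteine or the sulfide consumers. Ignoring it would inflate the apparent role of H2O2 if their changes act together, or mask it if they oppose.

Repeated KI can increase superoxide staining in mature Arabidopsis petals while reducing H2O2. Results elsewhere are inconsistent, so petunia must be checked. With the mechanism unknown, we have no obvious control mutant and must measure both species.

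1. Divide tissue from each group between 40 µM dihydroethidium (superoxide) and 10 µM CM-H2DCFDA (H2O2) for 30 minutes. Wash the latter three times.
2. Set dihydroethidium gain on KI tissue, which may be brighter, and CM-H2DCFDA gain on mock. Lock both.
3. Subtract background and calculate treated-to-mock ratios for each dye.
4. If both signals change, report both, and leave open which one alters cell height.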